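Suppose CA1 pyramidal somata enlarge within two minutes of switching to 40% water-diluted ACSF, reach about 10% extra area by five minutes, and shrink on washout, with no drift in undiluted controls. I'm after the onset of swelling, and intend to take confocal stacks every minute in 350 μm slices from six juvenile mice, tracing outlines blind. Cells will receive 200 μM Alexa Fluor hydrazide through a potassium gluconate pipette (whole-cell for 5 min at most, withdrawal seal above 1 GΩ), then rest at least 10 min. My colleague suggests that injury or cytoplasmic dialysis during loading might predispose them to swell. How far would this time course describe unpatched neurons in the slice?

Osmotic swelling depends on the gradient across the membrane and on its water permeability. Diluting ACSF by 40% removes roughly 120 mOsm, whereas the dye adds less than 1 mOsm, and a normal potassium gluconate solution is close to isotonic. To alter the onset, loading would have to leave a substantial solute load or a lasting leak. Five minutes of access limits dialysis, the gigaohm withdrawal seal indicates resealing, and the rest lets ion gradients recover. Cells injured enough to swell should also drift in undiluted ACSF, and yours don't.

The time course should therefore describe unpatched CA1 neurons at similar depths well: swelling begins within two minutes, including bath exchange, and reaches about 10% extra area by five.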